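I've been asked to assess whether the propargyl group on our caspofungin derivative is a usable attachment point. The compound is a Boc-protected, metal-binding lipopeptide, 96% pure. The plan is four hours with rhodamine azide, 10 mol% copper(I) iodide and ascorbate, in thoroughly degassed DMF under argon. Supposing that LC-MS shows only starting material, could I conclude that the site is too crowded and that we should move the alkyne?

Oxygen is what everyone would blame first, but degassed solvent under argon takes care of that.

What bothers me is that I'd be judging a substrate by a reaction whose catalyst it can bind. Whenever the binder is in large excess, it can take the catalyst out of circulation, and a perfectly reactive group then looks dead. Here there are ten peptides for every copper. The amines are capped, but all those neighbouring hydroxyls and amides aren't. So the test errs towards calling the site unusable, and I could send us into a needless resynthesis.

A blank wouldn't establish crowding, then. Boc-protected caspofungin can give no product under ligand-free conditions and still couple well with 2,2′-bipyridine present. Copper trapping is the probable explanation, though it hasn't been measured, and other labs' results are mixed, so I need to check our own compound.

I'll include the ligand in the first attempt, with 8 mM peptide and two equivalents of azide. My starting guess is 0.2 equivalents each of copper iodide and bipyridine, premixed, with 0.4 of ascorbate. I'll sample at two hours and go to 60°C if it's sluggish. If it still stalls, I'll click the azide to a simple alkyne with and without peptide. Inhibition by the peptide would point to trapping, and I'd then try more copper-ligand complex.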